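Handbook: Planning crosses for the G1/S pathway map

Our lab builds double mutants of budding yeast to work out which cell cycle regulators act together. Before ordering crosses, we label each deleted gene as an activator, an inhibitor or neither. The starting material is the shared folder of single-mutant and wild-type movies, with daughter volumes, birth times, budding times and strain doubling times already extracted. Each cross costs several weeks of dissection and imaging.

1. Assign labels from G1 duration. Daughters of equal birth size take nearly the same time to bud whether they grow quickly or slowly. Volume gain falls with growth rate, so using it would put metabolic genes on the map as inhibitors and hide some activators.
2. Keep daughters born at least 100 minutes before filming stops, so that long waits are retained. Use 100 or more per strain, and 300 before committing to a cross.
3. Split the overlap of the mutant's and wild type's central 80% of birth volumes into ten equal-width bins, because small newborns normally wait longer.
4. Average the ten differences in median duration, mutant minus wild type. A delay suggests an activator, and a shortening suggests an inhibitor.
5. Combine per-bin rank-sum tests by Fisher's method. Require P below 0.001 and an effect exceeding wild-type replicate differences, since significance alone admits false hits.
6. Leave strains doubling outside 86–124 minutes unlabelled, because timing may depend on growth there. Inside that range, check that wild-type curves of duration against birth size coincide across carbon sources.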